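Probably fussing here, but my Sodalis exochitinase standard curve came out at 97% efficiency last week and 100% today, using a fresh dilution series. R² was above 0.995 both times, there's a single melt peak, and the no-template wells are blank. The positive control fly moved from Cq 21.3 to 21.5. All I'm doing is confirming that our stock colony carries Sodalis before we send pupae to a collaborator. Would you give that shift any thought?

No, that's ordinary variation between runs, and your assay is working well. Efficiencies of 97% and 100% correspond to slopes of about -3.40 and -3.32, a difference easily produced by making a fresh dilution series, and both sit comfortably within the usual 90 to 110% range. A shift of 0.2 cycles is about what you'd see between replicate wells, and it has no bearing on a presence or absence call.

I'd go ahead with the colony check:

1. Take 10 to 20 flies of both sexes from several cages, including those supplying the pupae. That is plenty to confirm carriage and give a rough idea of how common it is.
2. Run them in duplicate with your positive control and no-template wells. You don't need another standard curve for this.
3. Call a fly positive when both wells amplify within the range of your standards and the melt peak matches the control. If one is negative or very late, check a tsetse host gene and try a tenfold dilution of the extract, to distinguish low infection from poor extraction or inhibition.
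4. Send the pupae with a note of the target gene, the test date and the number positive out of the number tested. Sodalis passes from mother to offspring, so positive breeding females are good evidence for the shipment.

If you've already tested colony flies and they were positive, you can simply ship. It's worth telling your collaborator that Sodalis density varies with age and between individuals, so their newly emerged flies may give different Cq values from yours.

For future runs, I'd only investigate if the control moved by about a cycle at the same threshold setting, a second melt peak appeared, or the blanks showed your product.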